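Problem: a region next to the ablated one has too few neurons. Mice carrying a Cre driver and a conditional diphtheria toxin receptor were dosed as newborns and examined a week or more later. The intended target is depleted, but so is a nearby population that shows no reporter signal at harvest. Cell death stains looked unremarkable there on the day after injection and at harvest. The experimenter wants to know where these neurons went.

The telling detail is that the reporter was read at harvest, whereas the toxin acted at birth. A population can fluoresce weakly in newborns and later go dark despite remaining recombined. Modest receptor expression is enough for killing, and such a population can lose something like half its cells.

Section reporter animals at the injection age and search the depleted region for any label. Then fill the gap between your two death stains with daily samples, adding a microglial marker. Death may stay low for days, surge around the fifth or sixth, and subside by the seventh. These figures come from a single driver, so measure your own.

Count survivors in fixed-width strips as a percentage of those in toxin-treated Cre-negative littermates. Use populations that were unlabeled at injection to check specificity.

Early label followed by a wave of death favors direct killing, although lost connections may contribute. To test that, remove the intended target without the driver, for example by electroporating the receptor, and see whether the neighbor still declines.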